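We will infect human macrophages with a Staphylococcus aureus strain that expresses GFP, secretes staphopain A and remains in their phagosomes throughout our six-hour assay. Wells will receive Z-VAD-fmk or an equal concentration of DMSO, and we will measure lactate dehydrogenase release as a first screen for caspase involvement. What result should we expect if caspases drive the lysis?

Solvent effects need not concern us, since DMSO is matched.

I did pause over inferring a pathway from a single inhibitor, because a drug that also alters another contributor reports both effects as one. Ranolazine, for instance, should shorten the electrical impulse of mouse heart cells but lengthens it, probably by affecting additional currents. Z-VAD-fmk likewise inhibits purified staphopain A, so in epithelial cells, which that bacterial protease helps to kill, protection may exaggerate the role of caspases.

For that to happen, however, the protease must contribute to death, which requires bacteria in the cytosol. Yours stay in phagosomes, and staphopain A makes no detectable contribution to macrophage killing. Expect less release with the drug if caspases drive lysis. Use the drug as proposed, but confirm that there is measurable lysis, since few macrophages may have died by six hours. Subtract uninfected values, and read protection with the ordinary caveats about host cathepsins and calpains.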